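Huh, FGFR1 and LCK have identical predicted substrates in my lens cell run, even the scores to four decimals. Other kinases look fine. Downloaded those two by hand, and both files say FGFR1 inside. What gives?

You've almost certainly got the FGFR1 predictions twice, with one copy saved under the LCK name. Both files saying FGFR1 inside is the giveaway, and even closely related kinases wouldn't match to four decimals. Your pipeline presumably takes the kinase name from the filename, so it scored the same list twice.

Probably the page kept your previous selection when you downloaded the second file. Download LCK again in a fresh tab, using the same settings as for the other kinases, and check that it says LCK inside before replacing the bad copy. If it still says FGFR1, the site's link may be wrong, so take LCK from the bulk download if there is one, or leave it out for now.

Then rebuild the library, clear any cached intermediates and rerun the enrichment. Discard the current LCK result. FGFR1's own score should stand if kinases are scored independently, though ranks and adjusted p-values may shift. It's worth adding a check that each file's internal kinase name matches its filename, which will catch any repeat at loading.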